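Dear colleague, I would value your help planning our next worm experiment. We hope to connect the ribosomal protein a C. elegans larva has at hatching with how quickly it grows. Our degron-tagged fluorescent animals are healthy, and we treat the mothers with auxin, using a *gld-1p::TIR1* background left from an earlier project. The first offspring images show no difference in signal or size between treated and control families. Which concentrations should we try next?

I would replace the background before trying further concentrations. Even 1 mM may do nothing to offspring levels with *gld-1p*.

First, introduce *sun-1p::TIR1* to get degradation in the germline and young embryos. Second, expose mothers to 250 µM auxin from L4 for 24 hours. Third, quantify hatchling signal per unit area relative to untreated families, looking for a 10-15% decline. Do not skip this, as my recommendation draws only on RPS-26. Finally, record growth within six hours of hatching. That small deficit does hold larvae back, but they largely recover before the first molt.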